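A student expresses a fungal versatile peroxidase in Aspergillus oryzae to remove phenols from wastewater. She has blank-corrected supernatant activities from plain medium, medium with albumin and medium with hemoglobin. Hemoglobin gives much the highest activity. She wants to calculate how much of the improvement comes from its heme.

Let U be unsupplemented activity. Assuming additive effects, hemoglobin gives H = U + p + h, where p comes from protein and h from heme. Albumin gives A = U + a. Thus H − A = h + (p − a), which overstates h whenever albumin underperforms.

For Aspergillus niger manganese peroxidase, albumin can underperform badly, even in ΔprtT hosts, while soy or skim milk matches hemoglobin.

Therefore measure S with those supplements at 5–7.5 g/L, matching time and protein dose. If (S − U)/(H − U) approaches one, added heme is unnecessary.

Evidence is mixed and may not transfer, so also test fresh hemin, which may prove inactive.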